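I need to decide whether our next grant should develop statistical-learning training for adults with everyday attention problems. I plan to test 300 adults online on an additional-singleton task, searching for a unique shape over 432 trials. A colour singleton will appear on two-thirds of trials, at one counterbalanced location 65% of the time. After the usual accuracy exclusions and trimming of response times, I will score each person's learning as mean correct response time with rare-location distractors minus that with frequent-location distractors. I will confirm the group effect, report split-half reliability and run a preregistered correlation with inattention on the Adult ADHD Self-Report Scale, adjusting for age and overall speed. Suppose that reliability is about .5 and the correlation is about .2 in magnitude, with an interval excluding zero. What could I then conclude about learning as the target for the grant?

My score is the distractor's cost at rare locations minus its cost at the frequent one, so it depends on how much capture there was to reduce. Someone with a 100 ms cost who learns to halve it scores 50 ms, while someone with a 40 ms cost who also halves it scores 20 ms. If inattentive adults are simply more distractible, I could get a positive correlation with identical learning. A negative one would be ambiguous too, since people who search for the specific shape and largely escape capture have little benefit to show.

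Adjusting for age and overall speed deals with general slowing, but equally fast people can differ in capture. Counterbalancing handles fixed location preferences at the group level. Noise is not the main obstacle either. With about 187 frequent and 101 rare trials before exclusions, reliability of .5 is plausible, and correcting for it would only lift .2 to about .28. The reliable part of the score could still be distractibility.

Each distractor also leaves an effect on the next trial. Its location repeats far more often at the frequent position, so brief carryover suppression gets counted as lasting learning. And suppressing that position should slow responses when the target lands there, which can happen on rare-location trials but never on frequent-location ones. Part of my apparent benefit could thus be a cost. Neither a solid group effect nor preregistration separates these contributions.

I could conclude that self-reported inattention is weakly associated with how much distractor location matters in this task. I am quite sure that would not establish a learning deficit, much less that training would help in daily life, so I won't build the grant around training on that result. I'll run the study as a test of mechanism, preregistering a trial-level model that uses the 144 distractor-absent trials to estimate suppression relative to each person's capture. That analysis will exclude location repeats and targets at the frequent position.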